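A vascular pharmacologist would naturally assume that a lipase inhibitor merely protects a relaxing lipid from breakdown. I read, though, that customary doses reportedly slacken arteries unaided, for reasons unknown, which can pass for a stronger lipid response.

Likewise, isradipine stops visible calcium waves in the kidney's collecting funnel, but possibly owes some of that to blocking T-type calcium channels alongside the intended L-type. Each drug's effect may exceed its label.

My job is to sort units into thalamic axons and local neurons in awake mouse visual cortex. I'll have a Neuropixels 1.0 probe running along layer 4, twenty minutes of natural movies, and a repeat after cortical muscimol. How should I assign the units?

Sorting by drug sensitivity invites the same mistake, since anything suppressed alongside the target inherits its identity. Muscimol is my isradipine, and weakened axons would swell my cortical list. Unlike the artery workers, I can't simply use much less, because I need cortex quiet.

Axons can lose around 80% of their firing, perhaps through presynaptic receptors or lost feedback. Not every lab agrees, so I'll measure it. I'll compare after-to-before ratios among neighbours, expecting roughly 0.2 for axons against 0.02 for local cells, without treating either as a cutoff. Putative axons must show both residual firing and a second waveform peak exceeding 1 ms over more than 10 channels. To confirm them, I'll inject thalamic tetrodotoxin (100 nL, 100 µM), which should silence them.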